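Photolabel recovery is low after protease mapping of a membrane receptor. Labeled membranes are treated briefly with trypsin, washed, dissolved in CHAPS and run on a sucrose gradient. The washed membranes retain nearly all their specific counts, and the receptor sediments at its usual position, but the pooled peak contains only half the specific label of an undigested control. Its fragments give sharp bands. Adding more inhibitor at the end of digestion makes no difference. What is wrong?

Most likely, trypsin has cut off a labeled piece that stays with the membrane but separates from the receptor in CHAPS. A fragment held by a transmembrane segment or weak contacts would survive washing, then remain near the top of the gradient, and losing even a tenth of its mass need not noticeably shift the receptor. Sharp bands and the lack of benefit from extra inhibitor argue against continuing proteolysis.

The other serious possibility is that you are recovering less receptor, because the nicked protein dissolves poorly or partly aggregates while the remainder sediments normally.

To distinguish them, count the CHAPS extract, the insoluble pellet, every gradient fraction and an SDS rinse of the tube bottom. Do this for digested and undigested samples, each with a competitor control, since free probe and labeled lipid also stay at the top. Extra specific counts there indicate a released fragment, whereas counts in either pellet indicate poor extraction or aggregation. Run the top fractions, and any others with specific counts, beside the peak and whole digested membranes on a Tricine gel, which will resolve small peptides.

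If the fragment is at the top, collect and map it from there, as it may contain a major labeling site. Confirm its identity by N-terminal sequencing or mass spectrometry, because other proteins that bind your ligand can give competable bands in the same fractions. If you need it to travel with the receptor, use less trypsin and the lowest CHAPS concentration that extracts well. Try about 0.5% CHAPS with 0.5 to 1 mg/mL phosphatidylcholine throughout the gradient. If the counts are pelleting, instead increase the detergent to protein ratio by extracting at 1 to 2 mg/mL protein, or try digitonin.

The fallback is to isolate the intact labeled receptor on the gradient first, then digest the peak and load the whole digest on the gel. Retitrate the trypsin, because detergent can expose new sites. Until the missing half is accounted for, calculate the label distribution from membranes dissolved directly in SDS, since the peak may be a biased sample.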